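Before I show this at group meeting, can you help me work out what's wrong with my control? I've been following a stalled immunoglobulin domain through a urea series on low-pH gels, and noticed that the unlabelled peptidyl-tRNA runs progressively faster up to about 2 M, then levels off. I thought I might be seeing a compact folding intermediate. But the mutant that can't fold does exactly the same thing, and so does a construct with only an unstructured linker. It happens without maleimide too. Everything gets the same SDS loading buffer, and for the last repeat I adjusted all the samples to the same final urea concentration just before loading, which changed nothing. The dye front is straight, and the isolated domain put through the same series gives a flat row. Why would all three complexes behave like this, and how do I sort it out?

Probably nothing is wrong with your control. Peptidyl-tRNA can run faster on low-pH gels after incubation in urea, and SDS doesn't erase the difference. The effect depends on the tRNA, which all three complexes share and the isolated domain lacks. Altered RNA structure or ribosome disassembly might explain it, but the mechanism isn't established. Your controls rule out a folding intermediate, and matching the urea at loading shows that the change happens beforehand.

To confirm it, incubate one construct through the series, digest part of each sample fully with RNase A and EDTA, and run it beside the undigested portion. A level row of released chains puts the difference in the tRNA. If the row is uneven despite complete digestion, suspect a copurifying protease, so add EDTA-free protease inhibitors and purify further.

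A level row doesn't exclude tRNA cleavage. With E. coli ribosomes, RNase I copurifies on the 30S subunit and becomes active as the particle is destabilised. If the band also smears or fades, compare 0 and 2 M samples in these ways:

- Extract the RNA and run a denaturing gel. Fragmented rRNA supports nuclease activity, and a northern for the stalling tRNA tests cleavage directly. If the tRNA is full length, you can test for incomplete denaturation by heating aliquots identically at 70 °C for a few minutes in near-neutral loading buffer.
- Take a time course with and without SUPERase-In at 1 U/µL. A shift that grows with time and is slowed by inhibitor is strong evidence of cleavage. RNasin won't do, because it doesn't inhibit RNase I.

If it is nuclease, add the inhibitor before the urea, keep magnesium at 10 to 15 mM, and incubate only as long as equilibration requires. The more durable fix is salt-washed complexes from an RNase I-deficient strain such as MRE600.

Otherwise, carry on and measure folding from the labelled fraction. Use your no-maleimide series to locate the band and position the boxes lane by lane. The shift needn't affect quantification as long as the species stay resolved. Before quoting stabilities, check on a gradient that the complexes remain 70S across your series, since damaged ribosomes could change the labelling you measure.

At group meeting, show the three constructs together as a folding-independent shift, ideally with the RNase A row beside them. Your controls did their job.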